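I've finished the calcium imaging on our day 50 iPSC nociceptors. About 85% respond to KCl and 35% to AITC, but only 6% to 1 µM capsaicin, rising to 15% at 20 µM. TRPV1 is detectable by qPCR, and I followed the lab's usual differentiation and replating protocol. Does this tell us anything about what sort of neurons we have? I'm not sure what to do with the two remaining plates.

This looks like a typical iPSC sensory culture, with excitable, probably immature neurons and a nociceptor-like subset. Weak capsaicin responses are common with standard protocols, so it doesn't suggest you did anything wrong. Bulk qPCR can detect TRPV1 from a few cells, and the data can't yet distinguish immaturity from a different subtype, such as non-peptidergic nociceptors. The AITC response suggests TRPA1, although both high AITC and 20 µM capsaicin can have other actions.

I'd use the plates this way:

1. Use one now to check specificity. In separate wells, test vehicle, 1 and 20 µM capsaicin with or without 1 µM AMG9810, and 50 µM AITC with or without 10 µM A-967079. Add 10 µM alpha,beta-methylene ATP for P2X3, and finish with KCl. Then fix and stain for peripherin, TrkA, CGRP, RUNX1 and RET. Persistent RUNX1 and RET without CGRP indicate non-peptidergic neurons.
2. Keep the other until about day 70, with fresh NGF at 50 to 100 ng/mL in half the wells and your usual medium in the rest, then repeat the imaging. A rise in both groups supports immaturity, while a rise only with extra NGF points to the medium.

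Check your existing traces for overlap between responders, and for agonist order, because AITC given first can desensitize capsaicin responses. If your protocol involves picking trigeminal placodes, try replating the whole culture alongside next time, since the surrounding flat cells seem to maintain peptidergic, capsaicin-sensitive neurons. If responses stay low, the cells may still suit TRPA1 or excitability work, but I'd use primary rodent neurons for TRPV1.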